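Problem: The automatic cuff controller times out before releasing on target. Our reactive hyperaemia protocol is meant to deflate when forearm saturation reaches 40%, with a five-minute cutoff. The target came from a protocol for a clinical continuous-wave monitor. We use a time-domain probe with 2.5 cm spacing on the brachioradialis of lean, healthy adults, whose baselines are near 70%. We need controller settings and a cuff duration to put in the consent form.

Likely cause: The target assumes another instrument's desaturation rate. A clinical continuous-wave monitor may lose around 11 points per minute and reach 40% within three minutes. For your arrangement, expect only about 4, whatever an oxygen consumption estimate or a depth argument suggests.

Check: Time to target equals (baseline − target) ÷ rate. Here that is (70 − 40) ÷ 4 = 7.5 minutes, or 6 to 10 minutes at rates of 5 to 3. Timeouts are therefore expected with a working cuff. Confirm separately that the finger pulse vanishes.

Fix: Program a fixed release, such as three minutes, retain the safety cutoff, and state that duration in the consent form. Expect about 58% at release if the initial slope holds, followed by recovery at roughly 1 point per second and an overshoot. Do not judge that recovery against the other monitor's norms.

Verify: These planning values have limited support across devices. Fit first-minute slopes in a few pilots, with the site fixed and fat thickness recorded, before finalising the settings.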